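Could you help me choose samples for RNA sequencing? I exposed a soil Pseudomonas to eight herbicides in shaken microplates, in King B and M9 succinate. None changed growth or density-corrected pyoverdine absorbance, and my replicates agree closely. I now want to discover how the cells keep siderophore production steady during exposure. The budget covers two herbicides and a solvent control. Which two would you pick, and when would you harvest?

Before choosing, find out whether production stays steady in flasks. Wells can be short of oxygen, which may suppress your controls enough to hide inhibition in both media. You could spend the budget explaining a tolerance that disappears in another vessel. How often this happens in soil isolates is unknown, so check yours directly.

1. Retest all eight herbicides at the highest screened dose that spares growth. Use 5 mL of M9 succinate in 50 mL flasks at about 180 rpm.
2. Run plates with the same inoculum, medium, solvent and temperature. Give both formats solvent controls and at least three biological replicates.
3. At comparable growth phases, read supernatants at 405 nm, subtract herbicide-only blanks and divide by density.
4. Calculate treated-to-control ratios with confidence intervals, separately for each format.

If herbicides respond only in flasks, report both outcomes, run flask dose responses and sequence the two clearest inhibitors there. If both formats exclude meaningful changes, your original question stands, and you can choose by field relevance. Either way, harvest while pyoverdine is accumulating.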